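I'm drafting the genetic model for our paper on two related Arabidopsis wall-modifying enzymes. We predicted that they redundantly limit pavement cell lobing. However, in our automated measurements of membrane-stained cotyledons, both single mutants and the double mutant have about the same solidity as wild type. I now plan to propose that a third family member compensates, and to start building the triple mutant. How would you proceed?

Check the double mutant before crossing. Automated segmentation can miss large, strongly lobed cells, which could erase exactly the phenotype you predicted. Whether it did so here needs testing.

Look for missed or split cells on outline overlays. Then, blind to genotype, hand-outline every complete, in-focus cell along a diagonal of each existing image. Compare area, circularity and solidity among all four genotypes, counting plants as replicates, and favor these values if the methods disagree. Pursue compensation only if the hand-measured confidence interval excludes a meaningful lobing increase in the double mutant.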